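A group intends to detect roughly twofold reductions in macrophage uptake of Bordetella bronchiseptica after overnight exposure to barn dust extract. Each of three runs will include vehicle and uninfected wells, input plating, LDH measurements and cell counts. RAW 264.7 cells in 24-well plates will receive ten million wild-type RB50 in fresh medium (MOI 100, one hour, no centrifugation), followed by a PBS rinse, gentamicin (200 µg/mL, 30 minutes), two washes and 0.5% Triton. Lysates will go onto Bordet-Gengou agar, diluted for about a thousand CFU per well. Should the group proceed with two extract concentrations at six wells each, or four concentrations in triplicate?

Colonies on Bordet-Gengou agar count bacteria that remained in the well and survived gentamicin and lysis. To represent uptake, they must come from comparable numbers of healthy macrophages given comparable inocula, and must have survived because they were inside cells.

Cell counts and LDH address cell loss and toxicity, input plating covers the inoculum, and uninfected wells reveal contamination. Infection in fresh medium limits direct effects of the extract on the bacteria. Nothing listed, however, shows that extracellular bacteria are eliminated.

The numbers make that gap important. A thousand CFU from ten million is one bacterium in ten thousand, so rinsing and killing could be 99.99 percent effective and still leave the entire expected signal. Washes remove free bacteria, but B. bronchiseptica adheres well to cells. The gentamicin concentration is high, yet thirty minutes is brief, and killing to that depth cannot be presumed for this organism. If half the colonies were surface survivors, a true twofold reduction would appear as a fall from 1,000 to 750. Neither allocation of wells would remove that bias.

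A small pilot can test this risk by running the exact protocol with and without cytochalasin D, which blocks actin-dependent uptake while largely preserving attachment. Cell-free wells would be less informative because they omit bacteria stuck to macrophages. If blocked wells yield about a tenth of the unblocked count or less, the background is tolerable and the protocol can stand. If they yield substantially more, the killing step should be lengthened or switched to polymyxin B until that separation is reached without raising LDH.

As for allocation, the aim is to detect a twofold change, which does not require a dose-response curve. Six wells give steadier means for variable colony counts, although the three runs remain the independent replicates. The group should run the cytochalasin pilot first and, once it passes, proceed with two concentrations at six wells each.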